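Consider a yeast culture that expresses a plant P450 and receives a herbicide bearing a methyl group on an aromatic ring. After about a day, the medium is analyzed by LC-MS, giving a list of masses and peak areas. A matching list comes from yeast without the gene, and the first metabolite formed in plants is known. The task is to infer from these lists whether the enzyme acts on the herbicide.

An endpoint sample shows what has accumulated, which may lie several reactions beyond the enzyme's first product.

Let M be the parent ion's mass after any ester hydrolysis. Adding oxygen gives the primary alcohol at M + 15.995. Removing two hydrogens gives the aldehyde at M + 13.979. Adding another oxygen gives the acid at M + 29.974.

Reductases can return aldehyde to alcohol, but acid formation has effectively no reverse. Given enough time, it can empty both earlier pools, so an alcohol-only search may read zero despite turnover. It follows that you should extract all three masses and count structurally confirmed acid above the control as support for hydroxylation.

For CYP81s given pinoxaden for a day, predict the acid. This rests on few observations, and other substrates may stop at the alcohol, so check by sampling within the first six hours.

Finally, a signal also depends on assay conditions. Cells may oxidize an easy substrate yet miss another, possibly through poor uptake, while microsomes can miss turnover that cells reveal. Concluding inactivity therefore requires testing that herbicide both ways.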